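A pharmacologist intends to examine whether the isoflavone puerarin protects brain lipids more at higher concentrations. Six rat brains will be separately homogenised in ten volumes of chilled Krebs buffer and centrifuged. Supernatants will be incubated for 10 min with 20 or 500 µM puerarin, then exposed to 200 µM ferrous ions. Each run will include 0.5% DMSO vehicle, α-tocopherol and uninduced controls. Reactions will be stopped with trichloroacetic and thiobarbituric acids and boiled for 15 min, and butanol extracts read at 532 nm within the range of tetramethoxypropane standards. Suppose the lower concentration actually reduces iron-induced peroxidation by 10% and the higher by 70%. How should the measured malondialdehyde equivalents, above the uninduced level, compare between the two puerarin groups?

Let's set the iron-induced signal in the vehicle tubes at 100, after subtracting the uninduced level. True peroxidation is then 90 with the lower concentration and 30 with the higher, and we need to ask whether the assay preserves that gap.

Could 500 µM puerarin add colour of its own? It absorbs in the ultraviolet, with essentially nothing at 532 nm. Its sugar is attached by an acid-resistant carbon–carbon bond, and any weak iron–phenol colour should largely disappear in the acid. To erase the difference, it would have to contribute 60% of the entire induced signal, which is implausible.

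Next we consider the boiling, because iron can drive further oxidation there and puerarin might suppress it, exaggerating the protection. That can shift the exact percentages. However, much of the colour comes from aldehydes and peroxides already formed during incubation, and every induced tube has the same iron. Any extra suppression should also favour the higher concentration, so it would not reverse the order. The DMSO can scavenge radicals, but it is represented in the vehicle control. If puerarin works partly by binding iron during incubation, that is still a real reduction in iron-induced peroxidation.

We should therefore see clearly fewer malondialdehyde equivalents at 500 µM, roughly one third of the amount at 20 µM once the uninduced level is subtracted. The two groups should sit near 30% and 90% of the induced vehicle response, respectively.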